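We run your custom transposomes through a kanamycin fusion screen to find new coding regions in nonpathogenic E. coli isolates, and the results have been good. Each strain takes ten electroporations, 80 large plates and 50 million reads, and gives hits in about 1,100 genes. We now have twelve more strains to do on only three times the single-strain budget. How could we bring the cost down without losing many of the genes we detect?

You have a quarter of the budget per strain, so I'd try three electroporations, 20 plates and 10 million reads each.

1. Subsample your existing reads first, checking how many of the 1,100 genes remain. Five to ten million will probably retain most.
2. Cut electroporations cautiously, because lost clones cannot be recovered by sequencing. Estimate the loss by subsampling unique sites to 30%. Kanamycin fusions in E. coli can survive mainly at gene ends, so even long genes may rest on one or two sites. This varies between labs, so check your own hit positions before cutting.
3. Plate more densely, keeping colonies just separate and kanamycin unchanged so weak fusions survive.
4. Index all twelve strains for one sequencing run.

Pilot this on a finished strain, checking small new coding regions especially, as they drop out first. Freeze spare recovery mix and top up only libraries still gaining genes. If the savings fall short, screen the most divergent isolates deeply and check their relatives by homology.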